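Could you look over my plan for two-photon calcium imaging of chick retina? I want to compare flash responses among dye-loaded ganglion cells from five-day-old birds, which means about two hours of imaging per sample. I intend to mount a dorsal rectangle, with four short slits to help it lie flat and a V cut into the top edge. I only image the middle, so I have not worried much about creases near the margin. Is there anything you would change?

I would change the outline first. Your rectangle, slits and V all create corners, which in chick retina tend to start spreading depression. This wave of depolarisation travels a few millimetres per minute, so it would soon reach your central field, disturb calcium levels and suppress light responses. The risk belongs to the tissue, whichever instrument you use.

1. Dissect under infrared light in oxygenated, high-magnesium Ringer solution. Corners can still trigger waves in it.
2. Flatten the retina on filter paper, noting any places that fold.
3. Cut a piece about 2–3 mm across from an area that never folded. Go smaller to leave out a crease.
4. Round every corner before transfer, omit the slits, and replace the V with a sketch.
5. Carry the piece on a spoon, then trim off forceps damage in a smooth curve.

The advice on rounding rests on practical experience with electrode arrays, and its separate benefit is unmeasured. Check your own samples for an advancing milky front and for stable responses to repeated flashes.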